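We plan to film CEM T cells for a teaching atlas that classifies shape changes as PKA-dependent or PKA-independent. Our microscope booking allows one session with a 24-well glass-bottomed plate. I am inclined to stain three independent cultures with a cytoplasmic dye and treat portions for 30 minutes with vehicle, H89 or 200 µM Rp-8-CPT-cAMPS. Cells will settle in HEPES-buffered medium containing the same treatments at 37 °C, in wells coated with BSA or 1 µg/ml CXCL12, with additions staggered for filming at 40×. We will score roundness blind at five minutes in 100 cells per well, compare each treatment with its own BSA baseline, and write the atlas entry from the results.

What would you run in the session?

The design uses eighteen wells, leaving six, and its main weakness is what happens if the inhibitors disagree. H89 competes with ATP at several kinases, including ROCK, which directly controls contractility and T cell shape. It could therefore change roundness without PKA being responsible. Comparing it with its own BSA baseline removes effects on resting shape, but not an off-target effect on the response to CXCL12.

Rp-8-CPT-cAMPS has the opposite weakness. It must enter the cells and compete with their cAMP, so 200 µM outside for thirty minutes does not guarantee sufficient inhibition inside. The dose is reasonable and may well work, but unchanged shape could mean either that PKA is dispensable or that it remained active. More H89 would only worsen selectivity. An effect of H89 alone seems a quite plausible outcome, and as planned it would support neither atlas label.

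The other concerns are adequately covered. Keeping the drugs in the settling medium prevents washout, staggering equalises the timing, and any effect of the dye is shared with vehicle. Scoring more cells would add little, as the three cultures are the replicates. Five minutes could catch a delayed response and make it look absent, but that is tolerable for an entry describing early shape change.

The spare wells should go to whatever would break that tie. Is there a way to interfere with PKA that shares neither drug's weakness? It would have to avoid the ATP site and remain effective however much cAMP the stimulated cells contain. Cell-permeant Ht31 fits, because it displaces PKA from its anchoring proteins without competing with cAMP. It tests only anchored PKA, so a positive result would say more than a negative one.

I would run the eighteen wells and fill the other six with cells pretreated with Ht31, covering each culture on BSA and CXCL12 so that the peptide has its own baseline. If H89 and Ht31 both shrink the CXCL12 response, I would enter it as probably PKA-dependent even if the Rp compound does nothing, since that compound may have been outcompeted. The label stays provisional until an inactive control peptide has been tested. If H89 alone works, the entry should read unresolved.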